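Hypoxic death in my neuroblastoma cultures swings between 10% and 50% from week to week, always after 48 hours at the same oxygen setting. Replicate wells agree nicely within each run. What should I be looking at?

My first suspect is cell density at the start of hypoxia. Death often follows glucose exhaustion and acidification, so a slightly denser culture can tip over hours earlier. Fix the seeding count, time since plating and flask confluence, and give a measured volume of fresh medium just before exposure.

Next is the oxygen the cells actually get, which varies with door openings, leaks and dissolved gas. Pre-equilibrate the medium overnight and log oxygen beside the plates. Also stick to one serum lot and percentage, and a narrow passage range. Serum can increase hypoxic injury, probably by raising ATP demand, but it protects some lines, so check yours with and without it.

To separate these, run three densities together and measure final glucose and pH. If that recreates your range, density is the likely culprit. If variation persists, harvest when a sister plate reaches your target death instead of at 48 hours.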